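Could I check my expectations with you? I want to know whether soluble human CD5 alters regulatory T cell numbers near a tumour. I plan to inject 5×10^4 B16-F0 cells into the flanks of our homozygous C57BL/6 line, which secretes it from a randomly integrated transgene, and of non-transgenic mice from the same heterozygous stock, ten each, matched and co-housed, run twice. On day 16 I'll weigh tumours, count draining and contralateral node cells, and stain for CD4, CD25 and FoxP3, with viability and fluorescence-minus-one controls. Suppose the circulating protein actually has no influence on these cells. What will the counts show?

Let's take away any action of soluble CD5 and see what still separates our two groups. The transgenic mice carry an insertion on both copies of a chromosome, plus some linked DNA from the founder. If that insertion disrupted a gene governing lymphocyte numbers or tumour growth, we could see a difference with a completely inert protein, and repeating the experiment would reproduce it.

How likely is that? Random insertions do fairly often disturb genes, but we would need this one to shift these particular cells by more than the considerable scatter among tumour-bearing mice. Few would, and we have no phenotype pointing that way. Drawing both groups from the same C57BL/6 stock and co-housing them also removes most background and microbiota differences. We would want a second founder line or injected protein to confirm a positive result, but we have no reason to predict one.

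We should also consider whether the protein could change tumour size by another route, with the node responding in turn. That would need a substantial growth difference, which nothing here suggests, and our tumour weights would reveal it.

So we should expect overlapping counts in the two genotypes, with similar total node cells and similar numbers and percentages of CD4+CD25+FoxP3+ cells, roughly 10 to 15% of CD4 cells. In both groups, the draining node will probably hold more cells, including more regulatory T cells, than the contralateral node. That asymmetry comes from the tumour and should be about equal in the two genotypes.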